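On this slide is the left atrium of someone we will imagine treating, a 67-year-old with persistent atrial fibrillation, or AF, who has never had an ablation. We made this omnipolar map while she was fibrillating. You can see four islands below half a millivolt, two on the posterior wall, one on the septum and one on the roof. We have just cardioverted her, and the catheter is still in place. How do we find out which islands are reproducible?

Map her twice more, in bipolar mode, pacing at 600 milliseconds and then at 250. Change nothing else, accept only one-to-one capture, and pause if her pressure drops.

Why bother with the second run? Cardioversion took away the disorganised wavefronts, but it also took away the speed. Some muscle produces a healthy signal when it has time to recover, yet conducts slowly and loses voltage when hurried. Stop at 600 and you would write that muscle off as artefact. In fact, you should expect about nine of every ten missing islands to resurface at 250.

Now sort them, keeping your half-millivolt threshold. If an island is still there at 600, it is fixed. If it goes away and comes back at 250, it is functional. If neither map shows it, it is unconfirmed. Report all three counts, then add fixed to functional and divide by her four islands to get the reproduced fraction.

Please don't take that as permission to ablate. You haven't demonstrated fibrosis, and the benefit of targeting functional zones has not been established.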